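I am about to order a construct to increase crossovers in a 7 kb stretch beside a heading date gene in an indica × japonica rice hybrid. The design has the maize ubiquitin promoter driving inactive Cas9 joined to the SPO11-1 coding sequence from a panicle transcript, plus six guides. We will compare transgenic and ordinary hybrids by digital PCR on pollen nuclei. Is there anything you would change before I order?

Replace that coding sequence with genomic SPO11-1, introns included. A cDNA fusion can fail to function under this promoter, so expect little or no stimulation from it.

Before making hybrids, transform callus from a spo11-1 heterozygote's seeds, identify homozygous null regenerants, and confirm restored seed set against dCas9-only controls.

When typing pollen, run mixed parental pollen alongside, because false recombinants can equal real ones. Subtract its recombinant rate from both hybrid rates before dividing.

Support for stimulation is limited and inconsistent across labs, so verify any increase in progeny.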